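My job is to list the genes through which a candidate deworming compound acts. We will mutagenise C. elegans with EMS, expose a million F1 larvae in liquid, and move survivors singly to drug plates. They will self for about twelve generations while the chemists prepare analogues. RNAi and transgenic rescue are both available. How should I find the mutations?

Twelve generations separate the event I want to explain from the finished lines. Whenever a population multiplies, members carrying a handicap lose ground, so late samples underreport it. In cultured T cells, integrated HIV reporter copies dwindle, probably because cells expressing them are outgrown, and a late count understates the original integration.

My handicap would be an allele whose homozygotes leave no offspring. Two recessive loss-of-function mutations in one pathway can let a double heterozygote survive. If one suffices when homozygous, continued selection can fix it while its partner in an essential gene disappears. My list would be a gene short. Evidence for that loss is thin, and its frequency is unknown.

So I'll freeze each founder's first descendants, sequence that unbackcrossed stock beside the parent, and keep heterozygous calls without insisting on allele fractions near 0.5. This holds even if the later line breeds true and one gene rescues it. After mapping, I'll knock down every candidate in wild type on the drug, continuing past the first hit. If the leading allele, recreated, fails to protect heterozygotes, I'll compare candidate double heterozygotes with each single at the original dose.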